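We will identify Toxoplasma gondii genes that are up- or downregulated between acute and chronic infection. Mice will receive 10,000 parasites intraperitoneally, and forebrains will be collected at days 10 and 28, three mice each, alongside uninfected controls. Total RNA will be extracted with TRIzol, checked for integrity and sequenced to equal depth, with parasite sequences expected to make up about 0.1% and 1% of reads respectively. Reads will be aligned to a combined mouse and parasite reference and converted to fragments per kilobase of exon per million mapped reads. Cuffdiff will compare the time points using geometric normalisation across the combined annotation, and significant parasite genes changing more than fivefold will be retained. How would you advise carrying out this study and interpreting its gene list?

I'll follow the material through the steps. TRIzol extracts host and parasite together, so the integrity check mostly describes mouse RNA, and equal sequencing depth means almost equal mouse depth. The combined reference sensibly limits misassignment, but it also carries mouse reads into the normalisation.

That worries me, because geometric normalisation assumes most genes are unchanged, and here mouse genes will set the scale. The parasite share rises from 0.1% to 1%, so a gene with constant expression within the parasite will appear about tenfold upregulated, comfortably passing the fivefold filter. A gene that really halves will look fivefold up, and one must fall about fiftyfold to be retained as downregulated. Uninfected controls can expose cross-mapping, but cannot correct this.

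I also notice that day 10 provides tenfold fewer parasite reads. Abundant transcripts should remain measurable, but zeros for rare ones could masquerade as genes switched on in chronic infection.

As planned, I expect a long, overwhelmingly upregulated list that largely reflects parasite RNA load. I would keep the combined alignment, then extract parasite counts and calculate size factors from parasite genes alone, using DESeq2 or Cuffdiff restricted to parasite alignments and annotation. I would filter out poorly covered genes before applying the significance and fivefold thresholds, and analyse mouse genes separately. Most parasite fold changes should then centre near one, with SAG1 falling and BAG1 and LDH2 rising. I would interpret that corrected list as relative expression changes within the parasite population, largely reflecting the shift from tachyzoites to bradyzoites.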